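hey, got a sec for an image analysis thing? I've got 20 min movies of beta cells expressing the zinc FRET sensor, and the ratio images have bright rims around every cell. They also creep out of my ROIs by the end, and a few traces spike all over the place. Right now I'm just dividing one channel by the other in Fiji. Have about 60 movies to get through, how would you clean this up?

Sure! The rims are probably channel misalignment or division of near-background pixels, and the drift likely explains many of the spikes. I'd do this:

1. Subtract background from each channel and frame using a cell-free region, working in 32-bit.
2. Align the channels, ideally using a bead image. Rims that are high on one side and low on the other suggest misalignment, while uniform rims suggest background or masking.
3. Correct drift with Correct 3D Drift on the two-channel hyperstack, so both channels get identical shifts. If cells move independently, use TrackMate with Cellpose instead.
4. Threshold the summed channels, erode the mask by one or two pixels, and set everything outside it to NaN.
5. Measure each channel's mean within the same cell mask, then divide those means. That's much steadier than averaging pixel ratios.
6. Check remaining spikes against the raw channels. Real FRET changes generally move them in opposite directions, while focus or lamp glitches move them together. Exclude dim or saturated cells using fixed criteria.

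Tune this on three movies, including your worst, then record a macro and batch the rest, saving mask overlays for a quick check. Don't smooth away surviving oscillations automatically, since glucose-stimulated beta cells can have real ones, including pH and autofluorescence changes that affect the ratio.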